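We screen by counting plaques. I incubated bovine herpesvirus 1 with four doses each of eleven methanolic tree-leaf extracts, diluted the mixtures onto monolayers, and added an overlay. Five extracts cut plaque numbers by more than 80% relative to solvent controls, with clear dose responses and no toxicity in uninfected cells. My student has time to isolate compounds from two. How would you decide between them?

Choose the two whose plaque reduction most exceeds what their pheophorbide A would produce alone. Leaf extracts usually carry this chlorophyll derivative, and tiny amounts can account for all their activity against enveloped viruses, dark incubation included. Plaque counts register that effect just as survival assays do, so the emptiest wells may offer nothing new.

Determine pigment mass fractions by HPLC at 650 nm with an authentic standard. Then put a pure pigment series through your exact plaque protocol and lighting three independent times. Published findings are inconsistent, so this also checks whether the concern applies to you.

Define protection as 1 − treated plaques / control plaques. Fit P(c) = c^h / (EC50^h + c^h), estimating the midpoint EC50 and slope h. For each extract, c is its dose during pre-incubation times its pigment fraction.

Subtract P(c) from observed protection at the lowest dose giving over 80% reduction, testing lower doses if the prediction is nearly complete. Rank differences that clearly exceed counting and prediction uncertainty. Have your student repeat this on the fractions, remembering that unexplained activity may just be tannins.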